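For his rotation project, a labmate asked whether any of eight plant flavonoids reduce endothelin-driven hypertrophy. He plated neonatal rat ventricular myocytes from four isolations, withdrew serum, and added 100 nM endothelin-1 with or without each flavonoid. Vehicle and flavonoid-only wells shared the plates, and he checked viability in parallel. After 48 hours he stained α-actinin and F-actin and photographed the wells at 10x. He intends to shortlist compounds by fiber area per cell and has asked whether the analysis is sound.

His readout is appropriate. Fiber area becomes a doubtful guide in flat cultures of human iPSC-derived cardiomyocytes, where endothelin-1 can lower it and moderate rises in NPPA or NPPB can escape imaging altogether. With those cells, every compound would need transcript measurements. He used neonatal rat myocytes, whose fiber area follows hypertrophic gene expression, so he can proceed as planned.

First, he should set aside any dose that reduced viability or cell counts. Injured cells can shrink, which would look like protection.

Second, he should apply the same segmentation settings to all wells on a plate and inspect some outlines with the treatment labels hidden. Only α-actinin-positive cells should be measured, so that fibroblasts do not contribute to the F-actin signal.

Third, he should confirm that endothelin-1 separates clearly from vehicle on each plate. Fiber area around one and a half times the vehicle value is a reasonable expectation. Whole-cell area may change less convincingly, so fiber area should remain the main endpoint.

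Fourth, he should average cells within wells and then wells within each isolation. His sample size is four, however many cells were photographed.

Fifth, he should calculate each flavonoid's effect within each isolation:

Percent inhibition = 100 × (E − T) / (E − V)

Here E is fiber area with endothelin-1 alone, T is fiber area with endothelin-1 plus flavonoid, and V is fiber area with vehicle. He should report the mean and confidence interval. For testing, he can compare fiber areas against endothelin-1 alone, with isolation as a blocking factor and Dunnett's correction for the eight comparisons.

Finally, he should examine the flavonoid-only wells for effects on resting cells and repeat any compound whose interval is too wide to interpret. Those that consistently blunt the increase at nontoxic doses go on the shortlist, and he does not need to repeat the screen by qPCR to draw it up.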